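A crop scientist would expect a wheat leaf to give the same water estimate from either side. Yet some infrared reflectance indices make the underside look wetter, probably because tissue structure or composition also affects those wavelengths. The leaf has only one water content, so the gap is bias.

Microscopists who measure height with a hovering, current-carrying pipette face something similar. The hovering distance shrinks over highly charged ground, which therefore appears sunken, and a nearly neutral film on top gains thickness that it does not have. In each case, an incidental property is reported as the property of interest.

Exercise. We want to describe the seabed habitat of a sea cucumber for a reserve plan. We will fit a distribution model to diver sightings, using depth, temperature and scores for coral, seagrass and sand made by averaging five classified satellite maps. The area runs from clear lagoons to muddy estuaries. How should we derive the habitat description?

Solution. The scores depend on how they were made as well as on what is there, so places that differ in the first respect may seem to differ in the second. Seabed cover matches leaf water and film thickness, while agreement among maps matches leaf structure and charge. Murky water could split the maps' votes, leaving no class high. An estuarine animal might then seem to avoid all three bottoms, and valuable seagrass could be left unprotected.

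Consensus values on land mix cover with agreement, and we should suspect that these do too. List the direction of each class response, noting whether nearly all fall. Map each pixel's highest class score beside suitability, and compare sightings with background points. If suitable sites lie where that score is low, infer neither avoidance nor a liking for habitat boundaries until dive transects establish what covers the bottom.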